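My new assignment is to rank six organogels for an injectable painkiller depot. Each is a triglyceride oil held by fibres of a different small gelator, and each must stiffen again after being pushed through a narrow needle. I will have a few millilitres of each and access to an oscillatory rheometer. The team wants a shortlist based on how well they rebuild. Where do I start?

Most people would pick one strain that makes G″ exceed G′ and rank the rebounds. Yet in silicone oil, a fibrillar gel can rebound almost fully from flowing at 100% and reach only about a tenth of its measured G′ after prolonged 700%. I have a hunch that some of my six could be flattered too.

I'll test fresh portions at 100% and, as a first stab at severe, 700%, with matching timings. I'll divide each recovered G′ by its initial value and shortlist with both figures in view.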